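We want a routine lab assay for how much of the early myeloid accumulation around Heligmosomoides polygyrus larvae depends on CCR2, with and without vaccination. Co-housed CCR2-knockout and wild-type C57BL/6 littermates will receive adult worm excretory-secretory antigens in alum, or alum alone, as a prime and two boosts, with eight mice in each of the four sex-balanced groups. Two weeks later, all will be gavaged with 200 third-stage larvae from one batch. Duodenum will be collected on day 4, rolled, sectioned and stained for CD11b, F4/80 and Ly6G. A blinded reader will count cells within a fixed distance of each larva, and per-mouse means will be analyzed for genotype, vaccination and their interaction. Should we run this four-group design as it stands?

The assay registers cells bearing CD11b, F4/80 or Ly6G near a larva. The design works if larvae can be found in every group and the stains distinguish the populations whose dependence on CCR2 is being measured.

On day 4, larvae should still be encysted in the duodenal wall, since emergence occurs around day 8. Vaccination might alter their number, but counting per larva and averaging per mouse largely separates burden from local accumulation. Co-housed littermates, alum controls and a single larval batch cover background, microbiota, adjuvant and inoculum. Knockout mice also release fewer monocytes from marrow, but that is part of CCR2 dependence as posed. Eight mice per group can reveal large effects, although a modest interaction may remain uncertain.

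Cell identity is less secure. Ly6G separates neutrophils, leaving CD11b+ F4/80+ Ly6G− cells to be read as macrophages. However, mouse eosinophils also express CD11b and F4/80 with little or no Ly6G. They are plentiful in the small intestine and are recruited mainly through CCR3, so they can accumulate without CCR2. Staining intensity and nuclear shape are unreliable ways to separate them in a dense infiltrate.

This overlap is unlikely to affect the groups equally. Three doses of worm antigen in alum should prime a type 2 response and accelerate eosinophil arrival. The point to settle is whether those extra eosinophils would make the intended measurement wrong. They would if the aim were to count macrophages, but the lab wants to know how much myeloid accumulation requires CCR2. Eosinophils belong to that lineage and are properly included in the CD11b total. Should vaccinated knockouts build a full-sized infiltrate from them, then the size of the infiltrate truly does not depend on CCR2 after vaccination. That is a valid result for the interaction to capture. It calls only for describing the cells as CD11b+ F4/80+ Ly6G−, without naming them macrophages.

The timing also protects the comparison. Any difficulty that monocyte-deficient mice have in coping with larvae breaking out of the wall would arise around day 8. These animals are collected on day 4, so all four groups should be intact, with larvae still in place to anchor the counts. Blinded scoring within a fixed distance then gives each mouse a comparable value.

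The design should be run as written, with eight mice per group, 200 larvae, the three planned stains and the analysis of genotype, vaccination and their interaction.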